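Hepatitis E virus can leave cells wrapped in membrane even when it lacks the protein that normally arranges this. Antibodies cannot reach the shell underneath, so sera that contain them test negative until detergent removes the wrapping.

Bacteria inside catheter pieces implanted under rodent skin can similarly survive an effective antibiotic. Host tissue plugs the tubes, probably excluding the drug, so the pieces are best split lengthwise beforehand. In each case, shelter can pass for unresponsiveness.

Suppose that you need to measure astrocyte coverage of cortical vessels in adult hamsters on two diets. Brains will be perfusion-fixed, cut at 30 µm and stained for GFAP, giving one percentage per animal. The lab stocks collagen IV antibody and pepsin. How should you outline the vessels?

Again the target is enclosed, and may be missed where enclosure is greatest. Collagen lies under astrocyte processes as the shell lies under membrane. In rats, GFAP-rich segments often lack collagen IV staining, possibly through poor access, which lowers measured coverage. Suspect this in hamsters. Unlike detergent on the virus, pepsin doesn't rescue the rat signal.

1. Label vessels independently, trying a cold-perfused fluorescent dextran–acrylamide cast.
2. Verify continuity and preserved GFAP staining. In mice, tomato lectin can label incompletely, and fluorescent gelatin can shrink GFAP-positive area.
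3. In both groups, compare collagen gaps in GFAP-rich and GFAP-poor segments at matched depth and caliber.
4. Use the independent mask unless collagen IV proves continuous.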